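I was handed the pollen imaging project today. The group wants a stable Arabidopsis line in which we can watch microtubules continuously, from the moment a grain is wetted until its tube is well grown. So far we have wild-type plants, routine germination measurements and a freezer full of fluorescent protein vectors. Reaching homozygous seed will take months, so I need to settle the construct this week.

My instinct is to tag tubulin, but I need the grain stage, where those fusions are mostly diffuse. Even a pollen isoform with its native promoter in the matching mutant would leave me stuck, as would EB1. I'll fuse mCherry to the N-terminus of the MAP4 microtubule-binding domain and drive it with LAT52, which should cover both stages. I want moderate expression to limit bundling, then I'll verify normal germination, growth and seed set. Since other groups' experience varies, I'll also immunostain wild-type grains and tubes to see whether my line matches.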